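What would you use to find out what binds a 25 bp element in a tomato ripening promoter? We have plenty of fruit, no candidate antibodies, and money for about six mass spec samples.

I'd use DNA affinity capture with label-free mass spectrometry, spending the six samples on three independent nuclear extracts, each split between wild-type and mutant bait. Use a biotinylated duplex with a few native flanking bases, and ideally a 3 to 5 bp mutation known to abolish activity.

Start with 50 to 100 g of pericarp per preparation, at the stage when the gene is switching on. Isolate nuclei in well-buffered medium with PVPP, reductant and protease inhibitors, remove plastids with Triton washes, and extract with 0.4 M salt. Before paying for anything, confirm a gel shift that wild-type competitor removes and mutant does not.

Bind 0.5 to 1 mg protein to about 100 pmol bait on magnetic streptavidin beads in 100 to 150 mM salt with 25 µg poly(dI-dC). With so few samples, consider a crossed second round: put the mutant-bead supernatant on fresh wild-type beads and the wild-type-bead supernatant on fresh mutant beads. This may improve contrast by preclearing both and depleting the factor from the control. Use it only if the shift survives the first mutant beads and largely vanishes after wild type. Wash the final beads four times, finish without detergent, and have the core digest on the beads. Rank by enrichment over mutant, then test the best hits by recombinant protein gel shifts and a reporter assay in Nicotiana benthamiana. Neither needs antibodies.

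If fruit extracts won't give a specific shift, screen a ripening fruit library by yeast one-hybrid, though that can miss factors needing partners. Check the element against plant motif databases and public RIN binding data first, as you may get a candidate for free.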